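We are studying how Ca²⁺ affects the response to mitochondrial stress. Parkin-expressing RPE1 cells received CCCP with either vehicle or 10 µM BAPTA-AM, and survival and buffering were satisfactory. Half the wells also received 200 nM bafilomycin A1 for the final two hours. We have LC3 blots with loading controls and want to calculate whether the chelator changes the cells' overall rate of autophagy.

LC3-II is produced as autophagic membranes form and is consumed in lysosomes. Let its starting amount be L, production during the two hours be P, and lysosomal degradation be D.

Without bafilomycin, the band represents L + P − D. With degradation fully blocked and production assumed unchanged, it represents L + P. Subtraction therefore gives:

D = LC3-II with bafilomycin − LC3-II without bafilomycin.

A fall in D creates a problem when mitochondrial clearance is used to argue for a mitophagy-specific Ca²⁺ requirement. BAPTA-AM at 10 µM can stall the common pathway, so such experiments need a dose that leaves D near vehicle.

Here the question concerns overall autophagy, and a fall in D would be the finding itself. Searching for a dose that preserves it would select away the effect being measured.

Proceed with the 10 µM data. Normalize each band for loading, calculate D for chelator and vehicle within each independent experiment, and report their difference with its uncertainty. A lower value means that BAPTA-AM reduces autophagic flux under these conditions.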